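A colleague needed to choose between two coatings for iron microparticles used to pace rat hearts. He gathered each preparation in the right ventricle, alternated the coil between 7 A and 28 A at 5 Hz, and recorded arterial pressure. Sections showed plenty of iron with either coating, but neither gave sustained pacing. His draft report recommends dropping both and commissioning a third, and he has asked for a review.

Neither coating has had a fair test, because the field never switched off. A 7 A floor can preserve the deposit while preventing capture, apparently by denying particles the freedom to lift and land again. Abundant iron therefore does not show that stimulation was adequate.

Retest both using 40 ms square pulses with 160 ms of zero field between them, accepting a shrinking deposit, and rank them by synchronized pressure beats. Support for this remedy is limited, so first see whether removing the floor brings capture in an already injected animal.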